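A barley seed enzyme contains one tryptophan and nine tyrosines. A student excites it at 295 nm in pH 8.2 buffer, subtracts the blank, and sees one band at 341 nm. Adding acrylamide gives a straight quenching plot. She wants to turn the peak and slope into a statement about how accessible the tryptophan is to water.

Begin with what the detector records, which is the sum of all emitters: F = F_W + F_Y, for tryptophan and tyrosine. Neutral tyrosine barely absorbs at 295 nm, but tyrosinate does, so F_Y scales with the ionized fraction, 1/(1 + 10^(pKa − pH)). At pH 8.2, this is 0.5% for a pKa of 10.5, but about 60% if the protein lowers it to 8.

Tyrosinate emits at 340-345 nm, so the sum can make a buried tryptophan look partly exposed. Each term is quenched by its own factor, 1 + K[Q], giving an initial slope of aK_W + (1 − a)K_Y, where a is tryptophan's share of the light. One slope cannot determine three unknowns, and the blank contains no F_Y.

It follows that F_Y needs its own measurement. Replace the tryptophan and scan that variant at identical concentration, pH and settings. Negligible emission means a ≈ 1, and ordinary analysis holds. Otherwise subtraction is only approximate, because mutation can change F_Y. Incorporate 7-azatryptophan instead, excite at 310 nm and detect near 380 nm, checking that activity survives and unlabelled enzyme gives no band.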